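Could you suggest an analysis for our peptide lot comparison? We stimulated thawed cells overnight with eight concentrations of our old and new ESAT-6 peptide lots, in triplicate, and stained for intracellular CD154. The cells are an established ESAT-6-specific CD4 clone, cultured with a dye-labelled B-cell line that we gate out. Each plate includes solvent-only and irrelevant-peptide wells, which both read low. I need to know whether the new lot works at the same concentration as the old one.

Most people would subtract the solvent background from the CD154 frequency and fit dose-response curves, and that is right here.

CD154 becomes troublesome when overnight cultures of mixed blood cells are used to decide who is sensitised. Noise and non-specific activation can then pass for recognition, so calls need cytokines, a significance test and a fold threshold. Your cells are a clone of known specificity, and you have no donor to classify.

Subtract each plate's mean solvent value from its peptide wells. Fit a four-parameter logistic curve against log concentration for each lot, and confirm that the slopes and plateaus are similar. Then divide the new lot's half-maximal concentration by the old lot's, and report that ratio with its confidence interval. Keep your working concentration if the interval falls within the tolerance you set beforehand.

Labs have had mixed experiences with overnight CD154, so plot your irrelevant-peptide wells beside the curves as a routine check. You do not need to restain for cytokines.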